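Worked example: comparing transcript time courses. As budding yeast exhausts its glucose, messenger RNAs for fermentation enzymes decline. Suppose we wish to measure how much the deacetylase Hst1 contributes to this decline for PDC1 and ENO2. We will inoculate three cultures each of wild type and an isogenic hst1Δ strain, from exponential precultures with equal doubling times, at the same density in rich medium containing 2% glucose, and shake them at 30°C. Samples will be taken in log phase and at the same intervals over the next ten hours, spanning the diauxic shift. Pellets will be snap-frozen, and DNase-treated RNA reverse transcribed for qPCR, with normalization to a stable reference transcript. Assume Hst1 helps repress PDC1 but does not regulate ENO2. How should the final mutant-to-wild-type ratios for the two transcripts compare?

Let's start with what each ratio contains. We normalize each transcript to the stable reference, then divide mutant by wild type. As glucose runs out, both transcripts fall in wild type. In the mutant, ENO2 should follow the same path, while PDC1 has lost one of its repressors and should fall more slowly or less far.

We should ask whether matching clock times also matches physiology. If the mutant exhausted its glucose later, it would retain more fermentation transcripts simply by being behind, and near the shift even a modest lag could matter. But we start at equal densities, in the same medium, from exponential cultures with equal doubling times, so we expect glucose to disappear at nearly the same time. Equal growth does not strictly guarantee equal glucose consumption, but we have no reason to expect a lag large enough to dominate the final sample, taken after the steepest change.

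We also have a check built in. A general delay would raise ENO2 as well as PDC1, and would show up as both curves sliding to the right. A specific loss of repression would separate the PDC1 curves while leaving the ENO2 curves together. Measuring glucose in the sampled medium would confirm the alignment cheaply.

So we expect the final mutant-to-wild-type ratio to be above one for PDC1 and close to one for ENO2. PDC1 can still decline substantially in the mutant, because Hst1 supplies only part of its regulation, and the assumption alone does not tell us how large the ratio will be. To measure Hst1's contribution to the decline itself, we divide the final PDC1 ratio by its log-phase ratio, which removes any difference present from the start.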